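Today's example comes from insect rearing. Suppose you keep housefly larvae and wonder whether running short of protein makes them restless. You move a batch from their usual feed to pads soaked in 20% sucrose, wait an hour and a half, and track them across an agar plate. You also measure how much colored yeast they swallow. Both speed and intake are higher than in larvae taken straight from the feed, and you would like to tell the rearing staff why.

Before you tell them anything, work out what was on that pad. Two hundred grams per liter divided by 342 grams per mole is 0.58 molar. That is strong enough to pull water out of a fruit fly larva, which will drink about twice its usual amount after 90 minutes. So your animals could be eating yeast because they need protein and hurrying because they need water. We cannot assume houseflies respond alike, so let us see how to find out.

Begin with three groups, held for equal times on feed, on sucrose, or on wet paper. Keep the exposure short, since fruit fly larvae start dying beyond five hours on this sugar. Measure crawling, drinking and yeast intake. Offer yeast because sugar-fed larvae may take no extra ordinary food. If the fruit fly pattern holds, both deprived groups will move faster and eat more yeast, but only the sugar group will drink more.

Now comes the step that matters most. Put sugar-treated larvae on plain water for 15 minutes and track them beside fed larvae and larvae still on sugar. You have returned no protein, so recovery points to water balance, and whatever persists may be nutritional. Rinse every group briefly and identically, or your wash becomes an accidental drink. The wet-paper larvae had water throughout, so test them with 15 minutes of food. Repeat the rescues with yeast intake as the readout.

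Two more diets complete the design. Add 20% sucrose to complete feed, where normal yeast intake ties the appetite to missing protein. Then try sucralose at similar osmolarity. Faster crawling there is only supporting evidence, because those larvae are starving too.

Even then, you have only inferred dehydration, and sugar or protein hunger could still contribute. Without these controls, tell the staff that yeast intake indicates protein appetite, while the restlessness could reflect thirst, hunger or both.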